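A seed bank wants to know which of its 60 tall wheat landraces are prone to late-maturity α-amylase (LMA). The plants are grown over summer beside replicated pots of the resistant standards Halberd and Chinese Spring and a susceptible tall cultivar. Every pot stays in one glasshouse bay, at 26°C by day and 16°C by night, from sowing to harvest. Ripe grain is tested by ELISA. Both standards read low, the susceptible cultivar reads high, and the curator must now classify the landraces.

Tall standards with resistance at LMA-1 on chromosome 7B can turn positive when warm growth is followed by a cool shock, although laboratories differ on this and anyone applying a shock should check locally. These plants were never shocked, and susceptible tall wheats express LMA unaided, so Halberd and Chinese Spring are suitable negatives. Set the cutoff from them as usual. A working convention, to be validated in your own assay, is their mean log optical density plus three standard deviations. Classify landraces above it as prone to LMA.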